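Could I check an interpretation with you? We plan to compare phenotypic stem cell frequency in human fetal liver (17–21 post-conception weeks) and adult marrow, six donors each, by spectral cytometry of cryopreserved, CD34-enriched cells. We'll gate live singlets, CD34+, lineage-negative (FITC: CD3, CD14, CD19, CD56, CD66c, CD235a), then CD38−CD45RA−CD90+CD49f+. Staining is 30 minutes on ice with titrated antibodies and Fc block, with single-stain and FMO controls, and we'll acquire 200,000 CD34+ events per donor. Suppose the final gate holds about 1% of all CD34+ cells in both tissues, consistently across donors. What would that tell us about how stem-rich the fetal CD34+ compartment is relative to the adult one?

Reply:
Equal percentages imply equal frequencies only if the gates retain the same kind of cell in both tissues. Counting error is no obstacle, since 1% of 200,000 is about 2,000 events per donor. Freezing and enrichment can shift the mix of progenitors, but both tissues receive the same handling, and using CD34+ cells as the denominator largely removes differences in purity.

The CD90 and CD49f definition was established mainly in cord blood, and the proportion of gated cells that can engraft varies with developmental age. That limits functional claims, but you are explicitly comparing phenotypes, and both markers are reasonable in fetal liver.

The lineage cocktail is harder to dismiss. A dump channel assumes that none of its antigens occurs on stem cells, an assumption inherited from postnatal tissue. Yours contains CD66c, whereas the more usual granulocyte marker is CD66b. CD66c, or CEACAM6, marks myeloid differentiation in adult marrow, but it is a less restricted adhesion molecule, and there is a real risk that primitive fetal liver cells express it. If so, you would discard fetal stem cells from the numerator while keeping them in the CD34+ denominator. A true 3% with two thirds excluded would read as 1%.

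Your controls would not reveal this. The staining would be specific, so titration, Fc block and FMOs would all look satisfactory, and a developmental difference would repeat across donors. With six antibodies sharing FITC, the files could not tell you which one had removed the cells.

I would therefore read the fetal 1% as a lower bound on phenotypic frequency, compatible with a richer fetal compartment and insufficient to show equivalence. I am confident about that ambiguity, though unsure how large any loss would be. Before running all twelve donors, move CD66c to its own fluorochrome and compare the final gate with and without its exclusion in an aliquot of each tissue.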